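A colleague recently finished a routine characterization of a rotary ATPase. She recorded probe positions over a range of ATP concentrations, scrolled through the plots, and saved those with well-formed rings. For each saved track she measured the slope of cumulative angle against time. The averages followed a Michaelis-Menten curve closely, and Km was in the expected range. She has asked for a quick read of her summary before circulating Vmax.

This Vmax could understate the population's speed, with nothing in the fit to warn her. Choosing rings can exclude most rotors and enrich for slow ones, and a similar proportional loss at every concentration preserves the curve's shape. A shortfall of around a fifth is plausible, although its size is poorly established. Extra drag on wide orbits is an unproven explanation.

Restoring the rejected tracks to her angle analysis would trade this problem for missed turns at false center crossings. I recommend reprocessing every single-probe track that is free of jumps. She should calculate the two-sided power spectrum of x + iy and compare the motor's direction, F, with its opposite, R. Excluding drift frequencies, she can provisionally admit tracks with sum(F − R)/sum(F + R) of at least 0.15 overall and 0.2 between pauses. Speed is the center of a Gaussian accounting for at least 80% of F − R during rotation. An ATP-free recording should yield almost no admissions.

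Comparing spectral speeds for her original picks and the newcomers will measure the bias. Until then, her summary should say that Vmax may be low.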